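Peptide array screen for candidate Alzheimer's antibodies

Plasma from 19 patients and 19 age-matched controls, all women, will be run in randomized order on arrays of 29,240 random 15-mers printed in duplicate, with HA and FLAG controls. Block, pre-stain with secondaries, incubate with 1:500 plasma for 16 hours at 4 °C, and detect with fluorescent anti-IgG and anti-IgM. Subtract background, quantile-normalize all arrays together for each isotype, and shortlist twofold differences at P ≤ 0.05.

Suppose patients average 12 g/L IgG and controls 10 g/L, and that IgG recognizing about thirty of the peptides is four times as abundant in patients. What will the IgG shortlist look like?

Let's start with the dilution, which carries the total IgG difference onto the slide: 24 µg/mL for patients against 20 for controls. If background binding scales with concentration, we get a general 1.2-fold lift. That is well short of twofold, and quantile normalization removes a shared shift of this kind. Even if it scales our real signals down correspondingly, fourfold becomes about 3.3-fold.

Could normalization also erase the specific differences? Thirty peptides are only 0.1% of the array, so they barely alter the distribution and can rise freely in rank. We would see serious compression mainly if they were already among the very brightest spots, where overnight binding or the scanner might also saturate. At 1:500, most should have room to rise.

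The secondaries can bind some peptides directly, but our pre-stain identifies those, and that binding has no reason to favour patients.

We should therefore expect the shortlist to contain most of the thirty peptides, at roughly three- to fourfold higher signal in patients, with no array-wide excess caused by total IgG. Because antibody repertoires vary between women and we are testing 29,240 peptides at an unadjusted threshold, chance hits will appear in both directions and may outnumber the real ones. The twofold filter trims these, leaving a reasonable candidate list for confirmation.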